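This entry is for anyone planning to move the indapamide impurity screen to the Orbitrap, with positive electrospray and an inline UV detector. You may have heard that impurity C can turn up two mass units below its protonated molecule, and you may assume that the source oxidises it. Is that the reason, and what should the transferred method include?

On a Q-TOF with water, acetonitrile and 0.1% formic acid, impurity C can give mainly 147.0917 and only weak 149.1073. The cause is unknown, and oxidation could occur either in the source or in the standard before injection.

1. Extract both masses at ±0.003 Da. The pattern is not established on the Orbitrap, but a second trace is free and guards against a false negative.
2. Inject a fresh solution in full scan with minimal collision energy, and overlay the UV trace to see which ions follow the main compound.
3. Record the retention time for identifying sample peaks. Even an Orbitrap cannot distinguish 147.0917 from the protonated aminoindole degradant, so check their separation if you have that compound.
4. Select 149.1073 if 147.0917 is missing or elutes apart from the UV peak.
5. If only 147.0917 appears, select it after NMR or a new lot has excluded a spoiled standard.
6. If both follow the UV peak, test 147.0917 first, and select whichever gives the better reproducible signal-to-noise ratio in spiked matrix.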